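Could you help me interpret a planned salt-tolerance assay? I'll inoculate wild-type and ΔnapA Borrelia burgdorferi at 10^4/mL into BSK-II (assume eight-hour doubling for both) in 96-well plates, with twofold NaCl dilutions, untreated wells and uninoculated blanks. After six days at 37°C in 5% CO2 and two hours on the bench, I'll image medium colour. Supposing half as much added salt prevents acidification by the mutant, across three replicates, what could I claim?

A slower grower could look salt-sensitive at a fixed endpoint, but your strains share an inoculum and doubling time. Going from 10^4 to roughly 10^8/mL takes about 13 doublings, or four and a half days, so both should acidify untreated wells with time to spare. Any slowing that appears only in salt is the effect you want to measure.

You could claim that the ΔnapA strain is less NaCl-tolerant than wild type under these conditions. Its minimum inhibitory concentration of added salt, judged by acidification, is reproducibly one dilution step lower, or roughly twofold.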